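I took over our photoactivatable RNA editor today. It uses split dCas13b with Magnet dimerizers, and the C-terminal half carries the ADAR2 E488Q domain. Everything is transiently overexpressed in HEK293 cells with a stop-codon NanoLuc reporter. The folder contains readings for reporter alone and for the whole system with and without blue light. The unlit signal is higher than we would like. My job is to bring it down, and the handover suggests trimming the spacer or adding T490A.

Nothing in this folder tells me what the deaminase does by itself. Splitting Cas13 doesn't switch it off, and overexpressed E488Q can restore a reporter with no guide present. If that is happening, trimming removes only the guide's small increment and may weaken induction. I can't count on T490A either, since the double mutant tends to raise both lit and dark output.

I'll run reporter alone (R), add the deaminase half (A), add the guide (G), and then test the full editor unlit (D) and lit (L). I need matched deaminase expression and a normalizing luciferase on the reporter plasmid. A−R will approximate unguided editing, G−A the guide's share, and D−G reassembly.

If A−R makes up most of D−R, my next plate compares wild-type with the hyperactive variants. I'll keep whichever has the best L/D with adequate editing, confirm by sequencing RT-PCR products, and only then tile spacers, including long ones. This pattern has a narrow evidence base, so if another term wins, I'll tackle that one.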